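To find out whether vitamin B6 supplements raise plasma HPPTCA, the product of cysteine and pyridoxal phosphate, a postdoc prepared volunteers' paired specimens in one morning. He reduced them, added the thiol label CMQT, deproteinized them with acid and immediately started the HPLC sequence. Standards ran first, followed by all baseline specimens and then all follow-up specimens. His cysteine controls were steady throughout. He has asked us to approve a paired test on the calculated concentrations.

The test should wait, because this sequence could create a supplement effect by itself. Acid starts the slow labelling of HPPTCA by unused CMQT, and the peak keeps rising for roughly five hours at room temperature. His follow-up specimens had longer to react than their baselines. His standards had the least time, which inflates the concentrations calculated from them. Cysteine is labelled within minutes and scarcely drifts, so those controls could not warn him. Shuffling the order alone would scatter the error without restoring the missing signal.

He should prepare fresh aliquots and standards, add the acid and let them stand for five hours at room temperature, without neutralization or reagent removal. He can then centrifuge and inject during the next 48 hours, while the derivative is stable. As that schedule has only one laboratory behind it, he should first follow one extract hourly and again the next morning to confirm the plateau.

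Only then should he subtract each volunteer's baseline from the follow-up value and test the differences.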